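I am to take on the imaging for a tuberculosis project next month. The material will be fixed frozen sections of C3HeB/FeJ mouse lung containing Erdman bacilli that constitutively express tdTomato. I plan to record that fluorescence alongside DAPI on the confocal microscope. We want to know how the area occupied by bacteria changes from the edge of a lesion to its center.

My first thought is whether I need to order enzymes. When HCR-FISH is done on paraffin-embedded mouse lung, heat retrieval alone leaves some bacilli unseen, and stepwise treatment of the envelope brings out more of them and permits mRNA detection. Not every lab gets the same benefit, so for that job I would check my own sections with a transcript known to be expressed.

But what produces my signal? The bacilli make tdTomato themselves, and it is already inside them at fixation. No probe needs to find their RNA. Whether the pretreatment works by opening the envelope or by uncovering crosslinked RNA, neither action is needed here. SDS, proteases, acid and heating could also destroy the fluorescence I want to measure.

The ordinary workflow will do.

1. I will collect the tissue after our validated fixation and release procedure, and cut all sections at the same thickness so that their areas are comparable.
2. I will rinse away the embedding compound with PBS, keeping the slides shaded.
3. I will stain with DAPI, wash, and mount everything in the same aqueous antifade medium.
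4. I will set the red threshold using lesions containing nonfluorescent bacilli, since necrotic tissue can glow on its own.
5. I will choose settings that avoid saturating bright clumps, then hold the laser power, gain and stack spacing constant.
6. I will outline each lesion in the DAPI channel and divide it into bands by distance from the edge, before looking at the bacteria.
7. I will divide the tdTomato-positive area by the total area in each band, and summarize by mouse, because lesions from one animal are not independent.

I'll book the confocal and image the sections without envelope digestion or retrieval.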